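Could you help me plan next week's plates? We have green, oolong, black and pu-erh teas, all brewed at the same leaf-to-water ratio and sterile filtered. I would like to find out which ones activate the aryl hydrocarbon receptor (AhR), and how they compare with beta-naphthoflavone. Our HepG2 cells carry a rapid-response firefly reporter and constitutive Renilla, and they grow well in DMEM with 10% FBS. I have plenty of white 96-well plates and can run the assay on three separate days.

Most people would dilute the teas in fresh growth medium, but that medium is itself an AhR stimulus. DMEM can produce a signal some two or three hundred times that of phosphate-buffered saline (PBS), even when protected from light. FBS lowers it by an amount you cannot predict, so real responses get buried and your three days may disagree. Taking the medium away for the exposure matters more than anything else below.

1. Seed the cells in their normal medium a day ahead.
2. Dilute the teas in warm PBS lacking calcium and magnesium. Pilot a series starting at 10% by volume, and choose doses that are neither toxic nor saturating.
3. Bring every treatment, including vehicle, to the same solvent content, such as 10% water and 0.1% DMSO.
4. Assign at least three wells each to vehicle, each tea and beta-naphthoflavone. Duplicate that layout with the antagonist CH-223191 at 10 µM.
5. Draw off the medium, rinse gently with PBS, and add 100 µL of treatment.
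6. Leave the plate for four hours at 37°C. Inspect attachment, because cells loosen without calcium, then aspirate carefully and lyse.
7. Calculate firefly over Renilla for each well, and divide by the mean vehicle ratio in the same fluid. A drop with antagonist supports AhR dependence, and a partial drop does not rule it out.
8. On each day, compare vehicle in PBS, pure adult human serum and your medium, with and without antagonist. You want a low, steady baseline that the antagonist hardly changes.
9. Repeat the main comparisons in pure adult human serum. A tea that beats your reference in PBS could trail it in serum, so report each fluid separately.
10. Confirm hits by CYP1A1 mRNA in either fluid. Choose serum for protein or longer exposures, as PBS supplies no nutrients.

This advice rests on limited replication in carcinoma lines, so let step 8 tell you your own background. Avoid claims about close rankings or effects in tea drinkers.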